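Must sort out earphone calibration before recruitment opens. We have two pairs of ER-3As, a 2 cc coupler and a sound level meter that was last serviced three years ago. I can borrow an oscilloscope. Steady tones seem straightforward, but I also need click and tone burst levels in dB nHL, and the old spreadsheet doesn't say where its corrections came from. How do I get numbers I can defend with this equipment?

I can defend these levels by getting the meter checked, measuring transients in peak-equivalent SPL (peSPL) and using a documented reference for 0 dB nHL. I'll rebuild the spreadsheet from scratch.

1. I'll send the meter and microphone for traceable calibration and borrow an in-date acoustic calibrator for checks before and after measuring. The meter also needs an AC output for the oscilloscope.
2. For steady tones, I'll seal each of the four earphones to the coupler with its usual tubing, measure with Z weighting, and apply the ISO 389-2 or ANSI S3.6 values for that coupler configuration.
3. Clicks and bursts are too brief for ordinary meter readings, so I'll read their peak-to-peak voltage from the AC output. I'll then match it with a steady tone on the same meter range, using 1 kHz for clicks and the carrier frequency for bursts. That tone's SPL is the peak-to-peak equivalent level described in IEC 60645-3.
4. Subtracting the reference threshold from peSPL gives dB nHL. ISO 389-6 covers standard clicks and bursts, but I must match its stimulus and coupler, because ear simulator values don't transfer directly to a 2 cc coupler. I can borrow an IEC 60318-4 simulator or cite published 2 cc values, starting with the British Society of Audiology's ABR calibration guidance.
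5. If no reference matches my stimuli, I'll measure thresholds in about 20 to 25 young adults with normal hearing, using 2 dB steps and the study's presentation rate. Their median defines my local 0 dB nHL.
6. Finally, I'll check polarity, linearity in 10 dB steps and distortion at the highest planned level. If earphones differ by more than about 2 dB, I'll look for leaks or blocked tubes before correcting them individually.

The new sheet will list serial numbers, settings, dates and the source of every correction. While I have the oscilloscope, I'll also record drive voltages for quick future checks. If the meter can't be certified in time, an audiometer calibration service is my fallback.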